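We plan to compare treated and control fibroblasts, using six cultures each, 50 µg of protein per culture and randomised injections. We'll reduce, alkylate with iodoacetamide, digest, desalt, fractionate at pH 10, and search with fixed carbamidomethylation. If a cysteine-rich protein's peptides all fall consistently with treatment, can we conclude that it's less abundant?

Instrument drift is the obvious worry, but randomising your injections addresses it.

A conclusion resting on reactive molecules gives me pause, because a change in form can pass for a fall in amount. That requires the reactive group to be left exposed. In minimal single-cell digests it is, which is probably why cysteine peptides can disappear. There, dithiothreitol followed by acid can restore them without alkylation, though mixed results mean that users should check locally.

Your cysteines, however, will be permanently capped, and your search expects the cap. This is the right choice for peptides headed to pH 10, where free thiols would reoxidise. Keep your protocol, apply your usual statistics, and read a consistent fall as lower abundance.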